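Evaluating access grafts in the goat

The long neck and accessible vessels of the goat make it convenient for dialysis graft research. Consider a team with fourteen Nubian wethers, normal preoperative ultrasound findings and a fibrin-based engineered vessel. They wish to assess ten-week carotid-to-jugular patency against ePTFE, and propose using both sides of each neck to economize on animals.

The team should instead randomize seven wethers to each material, placing a single graft and preserving the contralateral jugular. Both materials can induce venous stenosis, so using both sides may compromise cranial drainage within about a month, causing brain edema and death.

Both veins need weekly imaging. Bilateral narrowing endangers the brain even when graft flow is good and calls for prompt veterinary evaluation, while neurological signs are an emergency. Because the evidence is slight and varies among centers, investigators should check for this pattern in their own first animals.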